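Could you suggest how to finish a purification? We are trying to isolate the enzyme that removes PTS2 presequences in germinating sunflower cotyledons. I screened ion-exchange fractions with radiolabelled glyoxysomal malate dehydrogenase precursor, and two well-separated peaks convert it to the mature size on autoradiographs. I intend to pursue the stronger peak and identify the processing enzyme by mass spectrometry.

The junction in the malate dehydrogenase precursor is so easily cut that even an unrelated cysteine endopeptidase can release the correct mature product in vitro. Your stronger peak could simply contain an abundant general protease, so choose between the peaks with more demanding substrates.

Translate radiolabelled thiolase and glyoxysomal citrate synthase precursors, and clear them at 50,000 × g for 20 minutes. Combine 10 µL of each with 10 µL of fresh fraction at 30°C, sampling at three hours and overnight. Compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA. Run buffer-only reactions, inactivated fractions and mature size markers alongside.

Pursue a peak only if it converts both precursors into discrete mature-sized bands missing from the controls. Weaker cleavage with chelators adds support, since calcium favours the processing dimer of watermelon DEG15.

These conditions are unvalidated, including for sunflower. If neither peak qualifies, try to obtain plant-derived DEG15 dimer to check that your substrates can be cleaved. Keep malate dehydrogenase only as an indicator that a fraction contains a protease.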